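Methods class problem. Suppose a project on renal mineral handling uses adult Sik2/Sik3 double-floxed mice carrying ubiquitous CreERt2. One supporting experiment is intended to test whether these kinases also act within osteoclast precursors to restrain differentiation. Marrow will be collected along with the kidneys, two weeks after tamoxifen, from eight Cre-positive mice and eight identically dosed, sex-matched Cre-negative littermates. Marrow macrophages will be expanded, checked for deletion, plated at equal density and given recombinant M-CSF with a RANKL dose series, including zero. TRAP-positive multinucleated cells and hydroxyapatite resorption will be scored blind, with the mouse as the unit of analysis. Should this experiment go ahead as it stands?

The claim under test is that SIK2 and SIK3 act within osteoclast precursors, so any difference between cultures must be attributable to kinase loss in those cells. Several alternatives are already covered. Tamoxifen affects bone, but both groups receive it. Undeleted cells could overgrow the culture, but deletion is checked after expansion. Recombinant cytokines largely remove dependence on stromal support, and the zero dose would expose differentiation without added RANKL.

The remaining issue is the two weeks before harvest, when the kinases are missing throughout the mouse. PTH signals partly by inhibiting SIKs, so their deletion mimics sustained PTH action in bone and kidney. Osteoblasts and osteocytes make more RANKL, renal calcitriol production rises, and bone turnover accelerates, remodeling the marrow space. Precursors from Cre-positive mice will therefore come from a strongly osteoclastogenic environment that the control cells never encountered.

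Expansion in M-CSF washes away those signals and may erase some of their effects. However, a few days of culture cannot be assumed to reset priming or restore the proportions of progenitor subsets, and equal plating density matches cell number without matching osteoclast potential. Primed cells may still require RANKL, so a clean zero-dose well would not settle the matter. Enhanced differentiation could thus appear even if the kinases did nothing within precursors, and eight mice per group would simply reproduce that bias.

Moving the deletion into the dish removes this difference in history at modest cost. Marrow from tamoxifen-naive Cre-positive mice can be split between 4-hydroxytamoxifen and vehicle, with Cre-negative cultures treated alike to control for the drug. The deletion check, dose series and blind scoring carry over.

As it stands, the experiment runs a substantial risk of mistaking systemic conditioning for a cell-intrinsic effect. The kidney collection can proceed, but the osteoclast experiment should use marrow from untreated mice, with deletion induced in culture.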